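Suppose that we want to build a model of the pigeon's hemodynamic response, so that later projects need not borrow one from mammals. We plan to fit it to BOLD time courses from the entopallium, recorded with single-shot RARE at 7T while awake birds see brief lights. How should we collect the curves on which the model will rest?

Such curves come from habituated birds sitting head-fixed in darkness, where they can shut their eyes and seem to doze. Lights alone therefore don't guarantee viewing, so film the eyes first. Drinking, perhaps surprisingly, barely changes head motion or image quality in this setup. If your birds doze and a model of rewarded trials will serve, obtain ethical approval, withhold water overnight, and offer 0.2 ml during every light. Better wakefulness is unproven, so keep filming. Once the eyes stay open, fit your curves and call the model a response to light plus water.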